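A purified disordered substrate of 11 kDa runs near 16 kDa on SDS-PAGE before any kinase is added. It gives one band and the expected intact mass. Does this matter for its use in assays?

No, it is fine to use. Disordered proteins commonly run well above their true mass because their charged, weakly hydrophobic sequences bind less SDS, and 16 kDa for an 11 kDa protein is typical. A single band with the expected intact mass is good evidence that you have the right material.

A few habits will help in the assays:

1. Calculate molar concentrations from the true mass of 11 kDa, since the apparent mass would put you about 30% low.
2. Measure concentration at 280 nm if the protein contains tryptophan or tyrosine. Otherwise, use absorbance at 205 nm in a compatible buffer or amino acid analysis, because Bradford and Coomassie staining can be unreliable for these proteins.
3. Run a no-kinase sample on every gel and judge shifts against that lane. Phosphorylation may slow the band further or leave it unchanged, so use Phos-tag gels or intact mass, at 80 Da per phosphate, to follow the reaction.
4. Store single-use aliquots at −80 °C, as disordered chains are easily clipped by trace proteases.

It will probably also elute earlier than expected on size exclusion, which by itself does not indicate an oligomer. A brief note in your figure legend giving the apparent and measured masses should satisfy any reviewer.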